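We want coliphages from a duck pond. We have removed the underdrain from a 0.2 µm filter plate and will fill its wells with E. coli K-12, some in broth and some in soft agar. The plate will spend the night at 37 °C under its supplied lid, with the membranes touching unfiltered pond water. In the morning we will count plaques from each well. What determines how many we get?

A plaque count comes about in stages, so roughly:

Yield = phages entering × amplification × fraction harvested.

Entry needs only a wet path, since phages diffuse through the membrane without evaporation pulling them. Amplification needs hosts growing in hydrated medium. Both therefore depend on the water balance:

Final volume = starting volume − evaporation − drainage + refill.

Touching the pond water does not guarantee refill. Under a loose lid, wells lose liquid, broth titres fall, and soft agar may yield nothing. It follows that you must stop the loss, although which route dominates is unsettled.

Press adhesive PCR film onto every rim, leaving no vents and sparing the membranes. Enrichment proceeds despite the restricted air. Use about 10^5 CFU/mL with 1 mM CaCl2, enclose plate and water in a lidded tray wrapped with Parafilm, and shake gently for the first hour.

Evidence on covers is narrow, so first spike a reservoir with known phage at 10^6 PFU/mL and check that well volumes hold. Well titre divided by reservoir titre should approach one without hosts and far exceed one with them.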